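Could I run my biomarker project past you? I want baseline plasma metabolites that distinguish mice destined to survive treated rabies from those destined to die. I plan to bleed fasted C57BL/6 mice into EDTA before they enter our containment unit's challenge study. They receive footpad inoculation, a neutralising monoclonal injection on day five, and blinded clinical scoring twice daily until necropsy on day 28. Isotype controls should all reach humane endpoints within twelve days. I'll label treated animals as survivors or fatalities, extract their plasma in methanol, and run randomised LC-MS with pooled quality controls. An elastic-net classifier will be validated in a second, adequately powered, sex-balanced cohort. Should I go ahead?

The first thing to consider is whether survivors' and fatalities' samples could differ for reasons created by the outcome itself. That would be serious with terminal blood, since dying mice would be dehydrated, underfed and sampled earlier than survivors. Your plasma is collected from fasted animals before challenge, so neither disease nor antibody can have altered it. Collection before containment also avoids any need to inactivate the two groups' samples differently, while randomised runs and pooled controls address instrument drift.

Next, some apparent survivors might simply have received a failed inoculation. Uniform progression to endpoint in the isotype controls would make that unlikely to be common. But is a treated mouse alive on day 28 really destined to survive? The twelve-day limit describes untreated disease and says little about when treated animals stop dying. By day five, virus may already be inside the nervous system, which antibody reaches poorly. A single dose then wanes over the following weeks, so an infection that was only slowed could cause illness well after day 28. Clinical scoring cannot identify a mouse that still looks healthy, and necropsy removes the chance to find out. Your survivors could thus include delayed fatalities, and a validation cohort with the same cutoff would repeat the error.

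I would not go ahead with day-28 labels. Keep the sampling and LC-MS plan, but arrange to follow treated mice in both cohorts for at least three months, and longer if deaths are still occurring, before labelling them. The frequency of late disease varies between models and labs, so check that your own survival curve has levelled off.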